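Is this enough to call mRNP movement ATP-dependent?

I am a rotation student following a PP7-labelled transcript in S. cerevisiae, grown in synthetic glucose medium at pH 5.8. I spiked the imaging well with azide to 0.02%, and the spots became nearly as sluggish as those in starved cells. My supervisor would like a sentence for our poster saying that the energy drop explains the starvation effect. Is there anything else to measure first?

Best answer: Tracks like yours come from cells in which azide has both lowered ATP and acidified the cytosol. Spiking a growing culture gives especially strong slowing. After a sugar-free wash, the same dose gives only about half as much, despite starvation-like ATP levels. The pH difference may be responsible, though that evidence is correlative. Your resemblance to starvation could thus be a coincidence of handling.

Run your spike beside cells washed five times without sugar and resuspended in 2% glucose plus 0.02% azide. Add untreated, starved and washed-then-refed samples, all in pH 5.8 medium. At 30 minutes, record luciferase ATP, calibrated pHluorin pH and cell volume. Film for one minute at two frames per second, fit the first ten lags of the ensemble mean square displacement for its slope K, and report 1 − K(treated)/K(untreated).

Next, titrate potassium sorbate to your measured cytosolic pH. In pH 5.0 medium, 2 mM gives about 6.4 and 8 mM about 5.9. Test shrinkage using 0.4–0.8 M NaCl. If a matched control slows your transcript equally, you do not need ATP loss to explain it.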